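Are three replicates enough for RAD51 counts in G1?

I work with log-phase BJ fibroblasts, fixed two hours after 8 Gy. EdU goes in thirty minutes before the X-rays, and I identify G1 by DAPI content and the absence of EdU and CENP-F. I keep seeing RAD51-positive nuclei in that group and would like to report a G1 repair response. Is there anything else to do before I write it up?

Add parallel sham and irradiated dishes kept in nocodazole from an hour before irradiation until fixation, alongside vehicle dishes. Try 50 ng/mL and check that anaphases and telophases disappear from the shams. Your positive nuclei may be daughters of cells irradiated in G2/M, which were past S phase and so took up no EdU. More replicates would just reproduce that error. Leave out mitotic and 4N cells, then calculate irradiated minus sham for each treatment. If the drug abolishes the G1 signal but spares S/G2 foci, suspect inherited damage. Claim G1 recruitment only for what remains.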